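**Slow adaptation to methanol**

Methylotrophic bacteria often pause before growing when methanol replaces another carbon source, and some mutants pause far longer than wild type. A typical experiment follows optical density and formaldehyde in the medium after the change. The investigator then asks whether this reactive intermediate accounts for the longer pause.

Measure formaldehyde inside the cells, and follow survival at the same time. Medium alone can mislead, because a slow mutant may shed several times the usual amount without accumulating any excess or dying.

Begin cultures around OD600 0.2 to secure enough biomass. Every two to three hours, count colonies and run Purpald assays on drained, resuspended, bead-beaten pellets. Scale each lysate concentration by the ratio of resuspension volume to total cell volume. Suspect toxicity when the result exceeds that of a parallel wild type as survival declines, although this evidence remains correlational.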